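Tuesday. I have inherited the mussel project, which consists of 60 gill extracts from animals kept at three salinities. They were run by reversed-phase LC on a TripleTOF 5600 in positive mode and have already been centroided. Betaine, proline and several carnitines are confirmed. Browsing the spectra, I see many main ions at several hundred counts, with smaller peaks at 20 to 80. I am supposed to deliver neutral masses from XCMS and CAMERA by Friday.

Those peaks at 20 to 80 counts all sit below centWave's default prefilter, which requires three scans at 100 or more. If they include the sodium adducts and water losses, a default run will hand me the protonated ions stripped of their relatives. I would find my confirmed compounds in the table and think all was well, while CAMERA, needing two related ions apiece, would leave many without a mass. A gentler `snthresh` would come too late in the algorithm to save them.

So I need an answer key first. I will go through the raw spectra of the confirmed compounds and write down each adduct and fragment that co-elutes. I want strong and weak examples across the gradient, especially near the front, where losses may be worst.

My first pass will be `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, once I have checked the widths. It will be slow and may more than double the table, so I should start tonight. Then I will step up the prefilter and `snthresh`, settling on the strictest combination that retains my key. Fiddling with ppm is unlikely to repay the time.

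For grouping, I will use `groupFWHM` and see what adding `groupCorr` does. Real adducts do not always share a peak shape, so broken pairs mean I should ease the cutoff.

My score is the number of correct neutral masses. For each miss, I will ask whether the partner went unpicked, went to another group, or has no rule. I will also overlay chromatograms and question potassium assignments about 9 mDa low, which could be [M+Ca-H]+. Leftover single ions go into Friday's file as provisional [M+H]+.

These settings have little validation behind them, so I will also run one gill file with the default and compare.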